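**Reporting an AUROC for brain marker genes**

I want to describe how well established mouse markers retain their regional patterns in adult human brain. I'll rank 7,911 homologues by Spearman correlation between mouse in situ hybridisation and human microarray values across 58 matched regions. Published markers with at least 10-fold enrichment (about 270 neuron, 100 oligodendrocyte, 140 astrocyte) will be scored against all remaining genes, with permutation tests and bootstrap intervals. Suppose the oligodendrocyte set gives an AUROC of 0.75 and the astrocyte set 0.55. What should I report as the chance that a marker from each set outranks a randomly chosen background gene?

I'll follow one oligodendrocyte transcript to its place in the ranking. In the mouse it is preserved soon after death and detected where it lies. Its human counterpart sits through the agonal period and hours of postmortem delay before freezing, dissection and extraction, so it may be induced or partly degraded. Does it still report its original regional pattern? Mostly it should, because its abundance largely follows how many oligodendrocytes a region contains, and those cells stay put. Stress-responsive astrocyte transcripts could shift more, but the changes would have to differ substantially among regions to scramble a Spearman correlation. That could affect why a gene ranks poorly, without changing what the AUROC means.

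Next, my transcript has to clear the 10-fold cutoff to count as a marker. Could that select an unrepresentative group? Highly enriched genes probably track cell abundance better than weakly enriched ones, so another threshold might move the values. However, erasing a gap of 0.20 between sets of 100 and 140 genes would take a substantial change in membership or behaviour. The stated target is also established, strongly enriched markers, so the cutoff simply defines the population being described.

Finally, the transcript is compared with every gene outside its set. The AUROC is the fraction of those marker and background pairs that the marker wins, with ties counted as half, so I need no conversion.

I would report a 75% chance that a randomly chosen oligodendrocyte marker has a higher mouse–human correlation than a randomly chosen background gene, and a 55% chance for an astrocyte marker, against 50% expected by chance. I'd give the bootstrap intervals and specify markers with at least 10-fold enrichment, compared with the remaining homologues across 58 regions. Oligodendrocyte markers show clearly better conservation than background, while astrocyte markers show at most a slight advantage.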